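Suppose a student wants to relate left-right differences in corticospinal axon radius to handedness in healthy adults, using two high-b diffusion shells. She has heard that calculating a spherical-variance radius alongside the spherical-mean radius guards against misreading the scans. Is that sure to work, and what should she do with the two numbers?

1. Does comparing them reveal something rescanning misses?

Yes. Both are repeatable in healthy corticospinal tracts, yet they differ systematically. Comparison exposes this without correcting it.

2. Is the variance radius necessarily right?

No. It is more susceptible to noise bias. In simulations, somas cancel, but astrocytes and oligodendrocytes inflate both radii.

3. How should she proceed?

She should compare both in each hemisphere's coherent segments, using paired tests and Lin's concordance. If disagreement survives pipeline checks, she should leave its source open and relate handedness to both asymmetries in effective MR radius.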